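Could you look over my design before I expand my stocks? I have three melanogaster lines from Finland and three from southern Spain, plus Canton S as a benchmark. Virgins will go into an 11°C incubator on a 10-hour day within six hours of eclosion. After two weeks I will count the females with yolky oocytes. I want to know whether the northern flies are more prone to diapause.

Each count you get will combine two things: how strongly a line arrests, and where it stands in its own schedule on dissection day. Canton S changes greatly without any warming. About half have yolk at 1–2 weeks, fewer than a tenth at 3, half again at 6–9 and around 70% at 12. Your two-week benchmark would therefore miss its deepest arrest. In w1118 there is no dip at all, and whether your wild lines have one is an open question.

Follow all seven lines over time. Randomize one eclosion cohort per line into at least four vials of about ten females for each of weeks 1, 2, 3, 6, 9 and 12. Score blind, calling a female positive if any oocyte has reached stage 8, and record the stages. Newly eclosed females should all be negative, and females given a week at 25°C all positive.

Check that replicate vials agree well enough to show each curve's shape. Then compare north with south across the curves, and report any dip by both its depth and its timing.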